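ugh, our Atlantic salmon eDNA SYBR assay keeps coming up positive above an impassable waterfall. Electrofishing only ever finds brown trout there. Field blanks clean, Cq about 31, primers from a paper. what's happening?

My best bet is that your primers are amplifying brown trout. The two are close relatives, SYBR reports any product, and abundant trout DNA with a few primer mismatches can easily give a Cq of 31. Published primers may never have been tested against your local trout.

Run tissue DNA from those trout at about 1, 0.1 and 0.01 ng per reaction, alongside a salmon standard, no-template controls and your positives. Compare melt curves and run a gel, then Sanger sequence a few field products, since the two species may melt almost identically. Clone them if they're too short to read directly.

If the sequence is trout, switch to a salmon-specific probe assay and validate it against local trout. Raising the annealing temperature by 2 to 4 °C may do as a stopgap, but recheck sensitivity.

A lower melt peak or wrong-sized band points to primer dimer or another off-target product, so try less primer and hotter annealing.

If it really is salmon sequence, ask about upstream stocking, hatchery outflows or wastewater, and consider carryover on waders, which field blanks can miss. Resample with clean gear, starting upstream, and confirm with a second marker before reporting salmon above the falls.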